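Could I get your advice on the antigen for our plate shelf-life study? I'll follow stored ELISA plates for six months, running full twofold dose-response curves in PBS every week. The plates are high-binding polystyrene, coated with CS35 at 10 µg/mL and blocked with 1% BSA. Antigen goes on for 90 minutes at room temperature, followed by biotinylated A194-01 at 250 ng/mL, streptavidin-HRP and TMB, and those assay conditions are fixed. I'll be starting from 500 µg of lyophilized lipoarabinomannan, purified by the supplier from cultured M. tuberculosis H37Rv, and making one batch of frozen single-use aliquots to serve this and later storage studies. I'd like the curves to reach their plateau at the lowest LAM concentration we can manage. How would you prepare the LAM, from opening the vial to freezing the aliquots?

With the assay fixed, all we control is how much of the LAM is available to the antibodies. Let's work out which parts of the molecule this assay needs. Both antibodies bind the arabinan. The fatty acids on the anchor would help LAM stick to bare plastic, but we capture it with CS35. And since we are following plate ageing, we need a consistent antigen, which need not be a native one. Mild alkali removes esters while sparing glycosidic bonds, so it is an option, though we can't tell from this whether binding would rise or fall.

The answer had to be measured, and the data so far are limited. Deacylated LAM from culture saturates this particular sandwich at about eight to ten times lower concentration in buffer. The probable explanation, still unproven, is that succinate and other esters cover many of the arabinan ends.

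So we warm the sealed vial, spin the powder down and dissolve it in 500 µL of water. We deacylate with an equal volume of 0.5 N NaOH for about two hours at 37 °C, neutralize with equimolar HCl and desalt. Because that is irreversible, we take 20 µL through first and confirm the shift beside untreated LAM, matched by recovered carbohydrate. Then we treat the rest, dilute to 100 µg/mL, and freeze 25 µL aliquots in low-binding tubes at −80 °C.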